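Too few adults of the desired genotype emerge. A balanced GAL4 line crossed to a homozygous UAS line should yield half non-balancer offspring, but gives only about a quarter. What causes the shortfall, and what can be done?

Most likely, GAL4-driven expression is killing some of the flies during development. If they make up a quarter of adults, only about a third are surviving relative to their balancer siblings. The causes to consider, in order, are these:

1. Expression is toxic, possibly in tissues outside your intended target. Rear at 18 to 22°C to reduce GAL4 activity, or use a weaker or more specific driver.
2. The flies are delayed or outcompeted. Use about five to ten females per vial, transfer them every two days, and count until emergence finishes, since the missing class may come out last.
3. The GAL4 chromosome reduces viability by itself, or shares a harmful background mutation with the UAS stock. Outcross for five or six generations, or use another insertion.
4. The cross or scoring is off. Non-virgin mothers from the driver stock add balancer offspring, so collect fresh virgins, preferably from the UAS stock, and check the markers. An X-linked UAS is also worth checking, because fathers pass it only to daughters, and complete lethality would then leave only males in the non-balancer class.

To separate these in one generation, repeat the cross uncrowded at 18°C and 25°C, alongside the driver crossed to w1118, and count at least 100 to 200 offspring from each, by sex. A shortfall with w1118 implicates the driver chromosome. A shortfall only with the UAS line, easing in the cold, indicates expression toxicity. Look at your current vials too, as dead pupae or stuck adults reveal late lethality straight away. Curly is harder to score after cool rearing, so use a second marker if you can.

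If you need adults for experiments, the best fallback is to add tub-GAL80ts, rear at 18°C and shift to 29°C after eclosion. Simply tripling the crosses also supplies the numbers, but survivors may be the weakest expressers or carry developmental damage, so confirm expression in them before relying on their phenotype.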